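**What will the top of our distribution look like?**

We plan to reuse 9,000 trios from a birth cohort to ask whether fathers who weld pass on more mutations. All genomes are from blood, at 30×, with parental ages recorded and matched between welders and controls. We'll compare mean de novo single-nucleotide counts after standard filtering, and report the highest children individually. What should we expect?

**Best answer**

Most people would worry about older fathers in one group, but your age matching covers that.

I'd think about the fact that you define "new" by absence from a sample. Whenever one tissue stands in for a whole individual, anything that tissue has lost gets credited to the next generation as a novelty.

Here the stand-in is parental blood. If a clone with a deletion has taken it over, variants on the deleted haplotype almost disappear from the reads, although the germline still transmits them. So expect most children near 60–70, and possibly a few with hundreds or over a thousand. Some may be true hypermutation, but others may simply have inherited that haplotype. One or two could inflate the mean of a small group, and look like striking evidence against welding if they fell among the welders.

An extreme count often reflects a deletion in a parent's blood, and standard filters won't remove it, because the child really is heterozygous. Before comparing groups, plot each outlier's calls by position. True hypermutation is scattered across the genome, whereas these calls pile up in one region. Within any pile, compare each parent's ratio of heterozygous to homozygous genotypes with other samples, and look for stray alternate reads in the parent who has lost heterozygosity. Mask the region, see whether the remainder fits the parents' ages, and remove the artifactual trios before fitting your exposure model.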